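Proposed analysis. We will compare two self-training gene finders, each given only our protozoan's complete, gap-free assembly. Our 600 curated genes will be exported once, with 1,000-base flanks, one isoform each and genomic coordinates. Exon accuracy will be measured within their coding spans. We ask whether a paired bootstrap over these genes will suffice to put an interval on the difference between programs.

Review. Genes broken across contigs often spoil such comparisons, but this assembly has no gaps.

I paused over the single export, because a condition imposed on all candidates can penalise those it suits least, and no bootstrap removes that bias. Clinical Candida isolates, for instance, can seem harmless in a medium where only the reference strain readily forms invasive filaments. For finders trained on exported genes, flank length is such a condition. It can rival gene number in importance and must be tuned per program, since SNAP can lose ten exon points where GlimmerHMM loses none.

Here there are no exported training genes. Both programs learn directly from the assembly, and the flanks are neither learned from nor scored. Proceed with one export. Resample whole genes, use the same draw for both programs, and report 95% intervals for the differences in exon sensitivity and specificity.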